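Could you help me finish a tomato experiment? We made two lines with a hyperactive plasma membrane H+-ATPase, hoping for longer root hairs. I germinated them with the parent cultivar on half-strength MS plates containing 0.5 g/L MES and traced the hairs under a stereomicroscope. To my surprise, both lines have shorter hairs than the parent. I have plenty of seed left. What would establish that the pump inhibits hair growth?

Most people would first measure more hairs, or remove the buffer to give acid growth free rein. However, hyperactive pumps can overwhelm 0.5 g/L MES, and the acidified agar itself shortens hairs. More measurements would only repeat that effect, and removing MES would probably worsen it.

Instead, sow all three genotypes on your current medium and on one containing 10 mM MES, which is 1.95 g/L of the anhydrous form. Bring both to pH 5.7 with KOH, and consider adding KCl to the weaker medium to equalise potassium. Photograph everything at the same age and trace several hundred hairs per group, counting seedlings or plates as your replicates.

Subtract the parent's mean from each line's mean on each medium, then test the genotype-by-buffer interaction. If your lines catch up with or overtake the parent at 10 mM, their short hairs point to medium acidification.

That concentration is a working value from Arabidopsis, so check it in tomato. If the agar beside the roots still acidifies, try more MES and confirm that the parent grows normally.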